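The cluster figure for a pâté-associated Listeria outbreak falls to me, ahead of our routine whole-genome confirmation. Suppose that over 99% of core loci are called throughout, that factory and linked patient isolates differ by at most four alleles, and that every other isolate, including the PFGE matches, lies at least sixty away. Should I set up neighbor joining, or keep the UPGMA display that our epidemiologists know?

Missing loci might make isolates look falsely alike, but these profiles would be nearly complete.

I would be letting overall similarity stand for descent, which fails when a relative from another source is as close to the members as they are to one another. UPGMA can then pick up the relative before a divergent member, making an unrelated illness look like part of the outbreak.

For that to happen, the two ranges of distance must approach or overlap. Mine would be four at most and sixty at least. UPGMA joins by average distance, so it must finish assembling the outbreak group before attaching anything else. A different algorithm would gain me nothing at that boundary.

I'll keep UPGMA, label the factory and patient isolates, put both distances in the caption, and pass the set on for its usual confirmation.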